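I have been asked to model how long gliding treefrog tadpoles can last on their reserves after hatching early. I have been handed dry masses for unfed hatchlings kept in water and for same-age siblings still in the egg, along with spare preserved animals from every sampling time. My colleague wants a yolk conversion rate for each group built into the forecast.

My forecast would count any scavenged meal as yolk, which could make reserves seem to stretch too far. Tadpoles in apparently clean water can have full guts and feces within two days, while siblings out of water are still stuffed with yolk. I don't know whether this species does that, so I'll open the spares from both groups under the microscope and score yolk, foreign material and feces individually. I'll fit conversion only to ages preceding ingestion. If none qualify, I can report growth, but I cannot separate yolk use from feeding.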